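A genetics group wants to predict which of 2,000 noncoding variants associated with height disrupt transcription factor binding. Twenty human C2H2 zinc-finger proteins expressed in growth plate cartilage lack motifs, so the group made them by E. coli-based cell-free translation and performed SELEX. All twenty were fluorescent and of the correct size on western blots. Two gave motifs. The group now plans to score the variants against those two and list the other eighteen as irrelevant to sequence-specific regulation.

**Question 1. Can the eighteen be excluded?**

No. Bacterial translation yields motifs for only around a tenth of such proteins, and neither fluorescence nor a correct band demonstrates binding activity. Excluding them could hide variants that disrupt their sites.

**Question 2. What should happen before the variants are scored?**

The group should remake the proteins in wheat germ extract, where roughly half can be expected to succeed. They should express N-terminal eGFP fusions from an SP6 vector by coupled transcription-translation, capture them on anti-GFP beads, and repeat selection in zinc-supplemented buffer. Human lysate, although native, succeeds only about a third as often and is best kept for rescue. These rates are rough, and matched constructs run in one batch would test them locally.

**Question 3. Which motifs belong in the final analysis?**

Any motif confirmed by another assay or a replicate belongs, including the original two, because source mainly determines whether a motif appears at all. Proteins still lacking one should be listed as unresolved, since some may bind specifically and others may not.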